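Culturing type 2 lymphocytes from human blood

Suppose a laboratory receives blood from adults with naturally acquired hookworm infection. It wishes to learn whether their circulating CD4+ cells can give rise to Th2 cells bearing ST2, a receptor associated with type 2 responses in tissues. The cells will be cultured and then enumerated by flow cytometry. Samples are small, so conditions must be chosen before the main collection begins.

The activation step deserves testing before anything else. Mouse work shows why: CD4+ cells from C57BL/6 animals with primary Heligmosomoides polygyrus infection produce ST2+ Th2 cells on IL-2 and IL-33 alone. Conventional polarization diminishes their share and their total even alongside IL-33, chiefly through anti-CD3/CD28. This is not established for human blood, which therefore calls for a pilot.

1. Divide cells from three or more donors into IL-2 only, IL-2 with IL-33, and IL-2 with IL-33 and the intended stimulus. Even a brief or mild stimulus needs testing.
2. Renew medium and cytokines across all conditions.
3. On the fifth day, determine the fraction of live cells that are GATA3+ST2+FOXP3−. Multiply by the live cell count to obtain their total.

This design exposes inhibition but leaves its mechanism open. When neither IL-33 condition improves on IL-2 only, examine donor priming, cytokine potency and ST2 detection first. In all other cases, discard a stimulus that lowers the total, or that lowers the fraction when purity is important. Keep one that lowers neither.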